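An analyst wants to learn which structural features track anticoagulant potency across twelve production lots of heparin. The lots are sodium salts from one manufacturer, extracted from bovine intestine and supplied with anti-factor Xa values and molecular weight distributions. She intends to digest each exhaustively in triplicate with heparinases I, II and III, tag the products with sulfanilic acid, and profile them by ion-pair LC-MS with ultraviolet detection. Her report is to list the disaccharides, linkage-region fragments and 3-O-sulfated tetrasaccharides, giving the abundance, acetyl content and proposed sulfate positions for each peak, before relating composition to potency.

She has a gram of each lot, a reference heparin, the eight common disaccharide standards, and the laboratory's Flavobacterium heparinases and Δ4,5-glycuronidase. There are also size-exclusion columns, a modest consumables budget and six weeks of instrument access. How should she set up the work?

Exhaustive digestion suits this question because the 3-O-sulfated glucosamine of an antithrombin site protects a neighbouring linkage, leaving a diagnostic tetrasaccharide. Triplicates and the reference heparin should expose variable digestion or tagging, and ultraviolet detection of a common tag largely avoids unequal ionisation. Chain length can be examined from the supplied distributions.

The weaker step is naming the peaks. The familiar tetrasaccharide assignments come from porcine heparin, where extensive 6-O-sulfation leaves few likely structures for each mass. Bovine intestinal heparin is less 6-O-sulfated, so positional isomers are a greater risk. Mass gives sulfate and acetyl counts without locating the sulfates, and none of the eight standards carries a 3-O-sulfate. Some 3-O-sulfated sequences can also be cut to disaccharides, including one with 2-O-, N- and 3-O-sulfates that has the same mass as the dominant trisulfated standard. Borrowed assignments could therefore merge structures with different antithrombin affinities, and do so reproducibly. How much this matters in these lots is uncertain.

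The glycuronidase offers a partial test, since it removes a terminal unsaturated uronate only when that residue lacks 2-O-sulfate. It cannot distinguish 3-O- from 6-O-sulfation, which calls for isolated material. Gram quantities make isolation feasible, although six weeks will allow only a few structures to be settled.

She should run the triplicate profiles as planned, but start in week one by digesting a few hundred milligrams of pooled bovine material to make her own standards. After size exclusion and ion-pair separation, the main tetrasaccharides and unmatched disaccharides should be tested with glycuronidase, with the two or three most abundant ambiguous ones sent for NMR and tagged aliquots used to locate them in the profiles. Other peaks lacking standards should be reported by composition and retention time, with positions marked provisional. Across only twelve lots, any association with potency will remain a lead to confirm.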